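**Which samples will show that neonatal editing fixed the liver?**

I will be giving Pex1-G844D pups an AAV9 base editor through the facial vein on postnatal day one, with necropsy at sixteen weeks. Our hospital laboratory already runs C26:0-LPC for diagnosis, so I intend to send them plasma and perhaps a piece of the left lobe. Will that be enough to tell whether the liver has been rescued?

**Best answer**

Lipids that share a fatty acid need not respond together. In mice treated this way, total liver C26:0 is close to normal by four months, yet C26:0-LPC shows essentially no drop in plasma or liver. Nobody knows why. Both of your samples would therefore suggest failure, even with fat staining and gene expression largely restored.

Divide each liver so that you can do three things:

1. Sequence DNA for the corrected allele fraction, which should reach about half.
2. Stain frozen sections for fat.
3. Quantify total C26:0 and phytanic acid. Use the tissue itself, since total C26:0 in plasma declines only a little.

Compare each result with vehicle-injected mutants and wild types of the same age, fed the same diet. These measures reveal liver recovery, though which best forecasts later health is untested.

Send the hospital its samples too, and report the values. If nothing improves, look into delivery, editing and timing. If your three measures show correction while C26:0-LPC stays high, call the liver rescued and keep your dose.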